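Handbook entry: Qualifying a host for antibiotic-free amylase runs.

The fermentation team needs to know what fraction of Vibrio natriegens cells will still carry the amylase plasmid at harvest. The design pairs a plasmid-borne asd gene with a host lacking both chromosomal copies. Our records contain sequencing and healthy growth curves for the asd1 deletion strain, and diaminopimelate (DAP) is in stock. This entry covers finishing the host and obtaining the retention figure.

Healthy growth of a single mutant reflects the surviving isozyme and says nothing about DAP rescue. In this species, feeding DAP appears unable to replace synthesis, possibly because uptake is poor. That inference rests on limited evidence, so include the control below.

1. Transform the single mutant with the amylase plasmid, carrying constitutive asd1 and a temporary marker. Waiting for an empty double mutant would probably leave you with no host to qualify.
2. Choose an editing plasmid with a compatible origin and marker. Its guide target and homology arms must be absent from the amylase plasmid, so that only the chromosome is edited.
3. Delete asd2 on salt-supplemented medium, selecting for both plasmids. Edit an empty-vector strain on DAP alongside it, since success only with complementation points to failed rescue.
4. Verify by PCR outside the arms and sequencing. A leftover chromosomal copy would remove the pressure to keep the plasmid.
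5. Cure the editing plasmid and passage without antibiotics for as many generations as the seed train and run require. Report the fraction of colonies retaining the amylase plasmid.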